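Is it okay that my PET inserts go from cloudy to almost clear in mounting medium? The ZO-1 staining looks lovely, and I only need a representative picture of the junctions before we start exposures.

Yes, that's normal. The pores in PET scatter light, which makes the membrane look cloudy. Mounting medium fills them with something closer to the plastic's refractive index, so it scatters less and turns clearer. It doesn't mean the membrane or cells are damaged, and with crisp ZO-1 outlines you can go ahead and take your picture.

A few things help you get a good one:

- Mount the membrane with the cells facing a No. 1.5 coverslip, so you aren't imaging through the plastic.
- Use a 40x or 63x objective and, if you have a confocal, take a short z-stack at about 0.5 µm steps. A maximum projection keeps the junctions continuous where the membrane isn't flat.
- Look over several fields and choose a typical one away from the cut edge. Add a scale bar, and save the settings if you might compare exposed cultures later.

Let a hard-setting mountant cure as directed, or seal the edges of a non-setting one, and keep the slide dark at 4 °C in case you want another image.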